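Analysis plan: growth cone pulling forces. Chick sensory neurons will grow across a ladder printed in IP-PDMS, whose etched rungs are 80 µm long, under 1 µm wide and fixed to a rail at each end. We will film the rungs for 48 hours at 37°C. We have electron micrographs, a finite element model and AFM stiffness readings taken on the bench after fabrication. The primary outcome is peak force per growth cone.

Each deflection is force divided by the rung's submerged stiffness. Immersion alone can soften such beams about sixfold, while warming and two days in medium add little. We will therefore measure lateral midspan stiffness by AFM in liquid and compute F = k_wet × δ, since the factor may differ for our ladder. Models without prestress will neither replace nor rescale this measurement, because even wet beams can be three to eight times stiffer than they predict. Any interim forces will use one sixth of the bench stiffness and be marked provisional.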